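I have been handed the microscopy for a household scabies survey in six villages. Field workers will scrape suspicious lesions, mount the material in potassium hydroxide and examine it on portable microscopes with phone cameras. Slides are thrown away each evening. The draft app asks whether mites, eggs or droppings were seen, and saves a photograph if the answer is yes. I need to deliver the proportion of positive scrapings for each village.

I should give mite fragments and eggshell fragments their own defined fields in the app before anyone travels. The blade chops mites up, and eggs break when they hatch. A worker could cover the whole mount, see a leg and half a shell, and truthfully answer no three times. With no photograph saved and the slide gone, I could never recover that positive.

First, I will write out the five definitions.

- A mite shows its mouthparts and most of its body in a single field.
- An egg has its entire shell.
- A mite fragment is a piece with mouthparts, a body piece without them, or an isolated leg. One long bristle or a few spines may be all that marks a body piece.
- An eggshell fragment is a split shell still joined, often as a V, a half shaped like a boat, a thin sliver or an uneven scrap.
- Droppings qualify only when piled together.

Next, I will train everyone on reference pictures and check that these details are visible through our devices. Workers will cover each mount at 100× and answer all five questions.

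Slivers and scraps worry me because dirt can look similar. They will need a photograph and a second reading before the evening disposal. Where droppings are the only finding, two experienced readers must agree.

For each village, I will divide slides with any accepted finding by slides examined. Beside that goes the figure from mites, eggs and droppings alone, so the gap shows what fragments contributed. A third figure will treat slides with only slivers or scraps as negative.

The draft app might miss as many as one positive in three, fewer if droppings often accompany fragments. That estimate is too weakly supported to use as an adjustment. My report must also say that a negative slide does not rule out infestation.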